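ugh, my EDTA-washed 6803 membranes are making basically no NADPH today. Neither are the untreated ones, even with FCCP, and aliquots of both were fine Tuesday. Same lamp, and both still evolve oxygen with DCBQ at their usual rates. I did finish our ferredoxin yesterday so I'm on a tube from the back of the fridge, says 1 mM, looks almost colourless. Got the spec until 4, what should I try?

It's almost certainly the ferredoxin. At 1 mM it should be deep red-brown, so a nearly colourless tube has either lost its iron-sulfur cluster or is far more dilute than labelled. That also fits both preps failing while PSII still works.

Dilute a little 1:20 in buffer and scan from 300 to 600 nm. A true 1 mM stock should then read about 0.5 near 420 nm in a 1 cm cuvette, with another band near 465 nm. If the bands are present but weak, recalculate using roughly 10 mM⁻¹ cm⁻¹ and see whether you can add enough. If they're absent, adding more won't help.

Start asking around for a replacement now, as spinach or another plant-type ferredoxin will work. Add 5 to 10 µM straight into a failed reaction with untreated membranes and FCCP. If the rate returns, carry on, running both preps with that stock. If it doesn't, try fresh NADP⁺, then FNR, one at a time. Should it still be flat, ascorbate with DCPIP and DCMU feeds PSI directly, so recovery would put the fault between the photosystems.

If you can't find good ferredoxin before 4, leave your remaining membranes frozen and order some. Store it in single-use aliquots at −80 °C.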